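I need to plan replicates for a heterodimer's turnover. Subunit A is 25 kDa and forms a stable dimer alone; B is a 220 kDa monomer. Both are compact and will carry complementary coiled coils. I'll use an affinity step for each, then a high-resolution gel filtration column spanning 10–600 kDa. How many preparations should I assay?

I'll be defining my enzyme by a peak, and anything sharing its position would be counted with it. Plant geneticists face that ambiguity when misplaced donor DNA gives the same PCR band as a true gene replacement. Closer to home, EGFR homodimers can persist in doubly purified EGFR/HER2 and confound its activity.

But those dimers are similar in size. My AA is about 50 kDa and AB about 245 kDa, which this column separates comfortably. Any AA surviving the affinity steps will elute well after my pool.

Ordinary replication will do. I'll make three independent preparations, assay each heterodimer peak in triplicate, and report the mean and spread across preparations.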